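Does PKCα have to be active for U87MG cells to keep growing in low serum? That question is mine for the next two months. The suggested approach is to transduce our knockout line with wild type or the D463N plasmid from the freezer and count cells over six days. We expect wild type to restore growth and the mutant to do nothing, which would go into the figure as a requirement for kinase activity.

The weak point is letting D463N stand for loss of activity alone. D463H is equally dead, and both largely keep their priming phosphorylation, yet when overexpressed in these cells D463H follows wild type after activation while D463N responds slowly and stays detergent-soluble. Weaker ATP binding by D463N is the likely cause. A flat growth curve from that one construct wouldn't tell me which lost property mattered. Other labs' results are mixed, so I need to see how the pair behaves in our hands.

The main change is to make four lines: empty vector, wild type, D463H and D463N. I'll adjust expression until the three proteins match each other and sit near the parental level on a blot. Otherwise a shortage of D463N could pass for a functional defect.

Alongside the counts, I'll treat with 500 nM PMA, harvest at 0, 4 and 24 hours, and follow dephosphorylation, degradation and partitioning in 1% Triton X-100. Whichever mutant tracks wild type gets the greater say. I expect that to be D463H.

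Growth restored by either mutant would mean catalysis is dispensable under these conditions. I must watch for growth beyond wild type, though, because a gained function could bypass the usual requirement. D463H causes tumors in knock-in mice, so it is hardly inert.

Should only wild type work, I'll measure ATP binding by microscale thermophoresis, using 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold serial dilutions of ATP. Putting cellular ATP into [ATP]/([ATP] + Kd) gives a rough occupancy, assuming I can neglect ADP competition. After that I'll try acute inhibition, keeping in mind that an ATP-competitive drug may change conformation as well.

I'll clone D463H this week and start counting once the protein levels match.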